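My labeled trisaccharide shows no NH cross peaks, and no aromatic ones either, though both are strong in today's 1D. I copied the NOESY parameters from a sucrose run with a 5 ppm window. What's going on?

The copied window is almost certainly too narrow. Five ppm centered for sucrose covers the sugar protons but misses your aromatic and NH signals at roughly 6.5 to 8.5 ppm. The digital filter removes outside signals in the direct dimension, and in the indirect dimension they can fold to misleading positions.

Set both dimensions to about 12 ppm, with the carrier on water near 4.7 ppm, and increase the points and increments to keep the resolution. About 2048 by 512 is reasonable. Before committing to the run, transform the first increment and check that the downfield signals are there. Use the water suppression that worked in today's 1D, since any presaturation inherited from sucrose can weaken the NHs.

If the diagonal peaks return but the cross peaks stay weak, switch to ROESY with 200 to 300 ms mixing, because a labeled trisaccharide can tumble at a rate where the NOE is nearly zero.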